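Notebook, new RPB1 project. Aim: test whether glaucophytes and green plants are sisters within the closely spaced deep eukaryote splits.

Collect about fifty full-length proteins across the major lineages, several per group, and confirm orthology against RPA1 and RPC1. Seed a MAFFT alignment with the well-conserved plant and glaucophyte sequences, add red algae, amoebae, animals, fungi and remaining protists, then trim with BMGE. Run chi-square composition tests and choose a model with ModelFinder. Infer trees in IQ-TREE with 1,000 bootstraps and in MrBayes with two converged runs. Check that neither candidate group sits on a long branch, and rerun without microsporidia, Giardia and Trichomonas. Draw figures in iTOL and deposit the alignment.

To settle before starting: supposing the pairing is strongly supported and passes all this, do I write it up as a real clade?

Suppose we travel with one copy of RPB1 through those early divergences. The splits come close together, so it gains few changes that record their order. In plants and glaucophytes it then stays well conserved, while elsewhere it changes faster. Could that contrast alone pair them? Faster lineages acquire matching residues by chance and can be drawn together, leaving the slow ones grouped by what they retain from the ancestor. Neither candidate would sit on a long branch, and both programs could support the grouping strongly.

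The risk is greatest when the candidates are the slowest lineages and the internal branches are much shorter than the surrounding ones. With so little true signal, moderate rate differences may suffice, so removing microsporidia, Giardia and Trichomonas does not clear it. It is much smaller when a clade has a long stem, or when its members differ in rate and equally slow lineages fall elsewhere. Our project fits the risky description, so these checks would not justify claiming a clade.

We should also rank divergence independently of the tree, counting unique substitutions at otherwise invariant columns. We remove the most divergent sequences and recount for about four rounds, then repeat with each lineage's slowest member. If our two groups remain the slowest, we report the pairing as indistinguishable from artifact, though not disproved. If low divergence does not predict it, we accept it provisionally.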